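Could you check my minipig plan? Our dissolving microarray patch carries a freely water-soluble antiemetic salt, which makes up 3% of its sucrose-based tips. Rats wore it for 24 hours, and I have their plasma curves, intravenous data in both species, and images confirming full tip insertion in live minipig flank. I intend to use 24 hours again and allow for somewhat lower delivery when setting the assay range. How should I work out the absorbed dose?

The usual approach is to keep the rat wear time and discount delivery modestly, and its flaw is that it assumes the tips have come off by removal. That assumption can fail when tips consist mostly of poorly soluble drug. These can take days to dissolve in living minipig skin, so they leave with the patch.

Your tips are mostly sugar, with a little freely soluble salt. Once inserted, such tips generally dissolve within minutes, so 24 hours is ample. Go ahead as planned, without extra wear-time arms.

1. Apply the patches as you did for imaging, and secure them for 24 hours.
2. Sample plasma before dosing, frequently over the first hours, and through elimination.
3. Inspect and assay the used patches, dressings and skin wipes as routine. Load minus residual gives an upper bound on delivery.
4. Calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the minipig plasma curve.

Multiply F by the loaded dose to obtain the amount absorbed.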